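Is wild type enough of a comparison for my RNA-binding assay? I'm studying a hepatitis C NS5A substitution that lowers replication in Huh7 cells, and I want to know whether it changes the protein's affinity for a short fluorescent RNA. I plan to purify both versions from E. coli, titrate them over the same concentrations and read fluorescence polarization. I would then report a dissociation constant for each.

The usual approach is to compare mutant directly with wild type, and its flaw appears in replicating cells, where a weak mutant also makes less RNA and protein. Anyone imaging NS5A there needs unrelated, equally impaired mutants alongside. Plasmid images can differ from replicon images, and labs report different patterns, so those people have to check their own replicating system.

You are using purified protein at concentrations that you set yourself. The replication defect cannot change how much NS5A goes into a well, so wild type is the right comparison. Here is how to run it.

1. Purify both proteins with the same construct boundaries, tag and procedure, and exchange them into the same RNase-free buffer.
2. Check purity on a gel and aggregation by size exclusion. Check the ratio of absorbance at 260 and 280 nm as well, since bacterial RNA carried through the purification can occupy binding sites.
3. Measure both concentrations by the same method. Take most care here, because an error in concentration passes straight into the dissociation constant.
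4. Hold the labeled RNA well below the expected constant, and dilute each protein across a range from well below it to saturation. Include wells with RNA alone.
5. Incubate until the readings stop changing, then convert polarization to anisotropy. Confirm that binding does not appreciably alter total fluorescence.
6. Fit r = r_free + (r_bound − r_free) × P / (Kd + P), where r is anisotropy and P is protein concentration. Use the quadratic binding equation if the RNA concentration approaches Kd, and inspect the residuals for signs that a single-site model fits poorly.
7. Repeat with independent protein preparations, and give the ratio of mutant to wild-type apparent Kd with its uncertainty.

A replication-matched mutant would add nothing to this affinity comparison. Go ahead with your two proteins.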